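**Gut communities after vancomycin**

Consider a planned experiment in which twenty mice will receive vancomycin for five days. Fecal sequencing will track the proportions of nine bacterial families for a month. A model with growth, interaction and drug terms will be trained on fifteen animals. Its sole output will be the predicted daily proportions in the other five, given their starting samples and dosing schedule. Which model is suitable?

Antibiotics can change total bacterial load enormously, which matters when coefficients are given a biological meaning. Growth rates from a log-ratio Lotka-Volterra model can then cease to match those from absolute abundances, though support for this extends to just one mouse dataset.

Here the only output is predicted composition. For that purpose, in mouse gut communities with few modeled taxa, the log-ratio model does better than the absolute model even when load varies. The ordinary procedure therefore applies.

Choose as reference r a family that is always present and whose log proportion changes least. For each other family i, fit

Δlog(xᵢ/xᵣ)/Δt = gᵢ + Σⱼ Aᵢⱼxⱼ + bᵢu,

where x denotes proportions and u is 1 during dosing and 0 otherwise. Replace zero counts with a small pseudocount before taking logs. Use ridge regression, choosing penalties by leaving out whole training animals.

Integrate forward from each test animal's first sample, convert back to proportions, and score the predictions against the observations. Use the log-ratio model as it stands, without adding load measurements.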